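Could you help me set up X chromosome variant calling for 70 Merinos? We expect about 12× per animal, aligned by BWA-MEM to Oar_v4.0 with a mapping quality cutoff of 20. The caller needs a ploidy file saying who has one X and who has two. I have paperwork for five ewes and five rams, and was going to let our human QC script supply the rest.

Check your ten documented animals before trusting that script. In sheep processed like yours, the ratio of X to mean autosomal coverage is about 0.75 for ewes and a bit over 0.4 for rams. A script demanding 0.80 can leave ewes with no ploidy assignment. Should your ten match that pattern, try assigning two copies where the ratio's lower 95% limit clears 0.65, and one where its upper limit stays under 0.50. If that reproduces the paperwork, write the ploidy file from it and hold unresolved animals out of X calling.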